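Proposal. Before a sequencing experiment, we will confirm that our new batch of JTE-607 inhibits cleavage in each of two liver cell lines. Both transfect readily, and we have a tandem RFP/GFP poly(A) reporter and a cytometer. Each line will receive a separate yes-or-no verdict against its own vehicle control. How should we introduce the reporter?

Review. Two lines sharing one reporter made me pause, because an introduced gene that stays outside the chromosomes can make different hosts look similar. With poly(A) reporters, transient delivery can narrow the gap between lines, including the gap in drug response, which piggyBac integration can restore. The cause is unknown.

That narrowing may well happen here, but neither verdict uses the gap. Each depends only on whether treated cells differ from untreated cells of the same line, and transient reporters detect that adequately.

Use ordinary transient transfection. Split each transfected culture between vehicle and 0.1, 1 and 10 µM drug, and measure RFP-positive cells at about 48 hours. Repeat with independent transfections, and score a reproducible, dose-dependent fall in median log2(RFP/GFP) as a yes for that line.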